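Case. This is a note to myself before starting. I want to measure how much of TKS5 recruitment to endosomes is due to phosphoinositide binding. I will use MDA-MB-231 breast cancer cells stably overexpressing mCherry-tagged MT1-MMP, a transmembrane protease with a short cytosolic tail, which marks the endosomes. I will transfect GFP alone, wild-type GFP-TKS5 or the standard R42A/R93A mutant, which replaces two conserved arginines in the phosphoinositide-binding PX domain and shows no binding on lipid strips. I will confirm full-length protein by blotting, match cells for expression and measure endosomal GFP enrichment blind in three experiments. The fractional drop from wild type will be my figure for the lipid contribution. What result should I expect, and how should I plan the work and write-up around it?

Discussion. You would expect the mutant to lose much of its endosomal enrichment, since the TKS5 PX domain is known to bind PI3P and PI(3,4)P2, and endosomes carry PI3P. Let's see whether that drop would mean what you want it to.

Degradation or unequal expression could fake it, but your blot and matching cover those, and GFP alone supplies the baseline. Overexpressed MT1-MMP could change the endosomes, but it does so in every group.

Is MT1-MMP only a marker, though? Its tail faces the cytosol, concentrated on exactly the membrane you are scoring, and I know that it works closely with TKS5 in matrix degradation. It could be helping to recruit TKS5. If that contact used the SH3 domains, your mutant should retain it. But PX domains can bind proteins too, and replacing two conserved arginines could disturb the surface or local fold that such a contact needs. A blank lipid strip fits either a selective defect or a generally damaged domain, and a full-length band cannot separate them.

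So the mutant might lose both lipid and protein attachment, and you would credit everything to lipid. That is a risk I cannot establish from these facts, but it would produce precisely the convincing result you expect.

Removing the lipid while leaving the protein intact gets around this. I would add a brief VPS34 inhibitor treatment, against vehicle, for both constructs, with a PI3P probe confirming depletion. If wild type falls to the mutant level and the mutant stays put, the lipid interpretation is well supported. If wild type stays well above it, either another lipid or a protein contact remains. To address that ambiguity, compare the wild-type and mutant PX domains in a pull-down with the MT1-MMP tail.

I am fairly confident you will see a substantial drop, but write it up as recruitment lost through R42A/R93A. Take your figure for PI3P dependence from the depletion, and avoid assigning the remainder to protein binding, because cooperating contacts need not have shares that sum to one hundred percent.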